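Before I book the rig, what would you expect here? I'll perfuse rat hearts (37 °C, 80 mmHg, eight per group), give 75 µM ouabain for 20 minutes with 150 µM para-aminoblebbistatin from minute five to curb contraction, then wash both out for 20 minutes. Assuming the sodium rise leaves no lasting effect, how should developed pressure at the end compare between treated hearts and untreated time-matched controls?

If sodium leaves no lasting effect and both drugs clear, the treated hearts should return to control pressure. So the question is whether 20 minutes is enough to clear them.

Ouabain dissociates quickly from the rat's predominant, low-affinity pump isoform, so most of its effect should fade. Any remainder would tend to raise pressure.

I'm less comfortable with the para-aminoblebbistatin. It half-inhibits myosin at roughly a few micromolar, so 150 µM is some tens of times higher. Fifteen minutes at that concentration should load the tissue and nearly abolish contraction. The vessels will flush quickly, but the drug also has to leave the cells, where there is a large pool of myosin to hold it. Blebbistatin-type inhibition tends to reverse slowly. The amino derivative is more water-soluble, which may help, but even 95% removal would leave the equivalent of about 7.5 µM, still enough to cut force substantially. Full recovery would require something like 99% clearance or better, and I wouldn't count on that in 20 minutes.

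Your untreated controls account for rundown of the preparation, but they never see the inhibitor. Any residual block would therefore appear only in the treated group and look just like lasting damage from sodium.

I'd add a group given para-aminoblebbistatin alone on the same schedule, and first run a few such hearts with a longer washout to see when pressure levels off. Comparing ouabain plus inhibitor with inhibitor alone is the useful test, provided both recover enough to reveal a difference. A lower dose, titrated just to cancel the inotropy, would also help.

As designed, I expect developed pressure to be lower in the treated hearts, possibly much lower and still recovering, even if sodium has done no lasting harm.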